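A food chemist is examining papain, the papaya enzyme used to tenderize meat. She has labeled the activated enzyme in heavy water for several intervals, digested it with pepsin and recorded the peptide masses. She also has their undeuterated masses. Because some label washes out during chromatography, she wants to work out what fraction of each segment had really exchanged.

Each peptide loses its own share of label, which cancels in 100 × (m − m0)/(mFD − m0), using labeled, undeuterated and fully deuterated masses. The same peptide must therefore survive full deuteration.

Even in 6 M guanidine, still-active molecules may cut unfolded neighbors, removing peptides containing target residues. Hence, inhibit papain before denaturing it, for example with E-64. Covalent attachment shifts the catalytic peptide's mass, so also deuterate an uninhibited portion for that value, provided the peptide survives.

Evidence is limited to another protease, so check whether inhibition rescues any peptides.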